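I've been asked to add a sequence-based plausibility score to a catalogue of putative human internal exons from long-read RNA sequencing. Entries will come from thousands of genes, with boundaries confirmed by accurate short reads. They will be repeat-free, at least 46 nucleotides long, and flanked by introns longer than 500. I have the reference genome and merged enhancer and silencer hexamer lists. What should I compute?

Long-read errors shifting the junctions would be the standard concern, but the short reads fix those boundaries.

The less obvious issue is that one column will have to mean the same thing in thousands of contexts. A quantity measured only within a feature carries along whatever is typical of its location, and readers then credit the feature for it.

If I tabulate plain motif density, a stray splice product from an enhancer-rich, silencer-poor intron will look convincing. A proper exon in a gene with the opposite composition will look doubtful, and someone may filter it out.

So the score should say how far an entry stands apart from its own introns, since real exons generally do and pseudo-exons generally don't. I'll go back to the genome for 100 nucleotides on either side, starting beyond the 20 upstream and 6 downstream positions. Their pooled motif coverage is Di. Coverage of the sense-strand exon, less 3 nucleotides at each end, is De. I'll publish (De − Di) / max(De, Di) separately for enhancers and silencers, with zero when neither segment has matches. Established exons should average about +0.25 and −0.4 if my code is right. The column notes will say that rarely included exons can score weakly and still be spliced.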